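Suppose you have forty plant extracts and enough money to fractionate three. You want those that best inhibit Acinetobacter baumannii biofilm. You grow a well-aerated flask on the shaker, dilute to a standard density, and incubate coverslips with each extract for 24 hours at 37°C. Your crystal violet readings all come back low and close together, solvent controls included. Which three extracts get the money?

You cannot choose yet, because inhibition only shows against a control that makes plenty of biofilm. Think back to that flask. These bacteria behave according to how they were raised, even after you equalize their density, and an unshaken starter produces considerably more film on glass. So let the starter sit still for a day at 37°C, mix it, and dilute directly to OD600 0.05. Check it beside a shaken culture, since the gain for your strain is unknown. Then screen every extract again from static starters, and spend your money.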